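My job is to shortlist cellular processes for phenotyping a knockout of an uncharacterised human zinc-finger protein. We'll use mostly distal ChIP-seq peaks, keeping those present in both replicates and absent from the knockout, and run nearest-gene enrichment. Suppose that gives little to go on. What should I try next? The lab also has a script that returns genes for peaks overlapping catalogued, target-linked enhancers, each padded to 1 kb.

Antibody specificity is the obvious suspect, but the knockout control already deals with that.

I'm more concerned that the script can answer only for places its catalog covers. Swapping a rough rule that handles everything for a careful one that handles a fraction can lose more information than it corrects, because missing records get treated as missing effects.

Proximity does overlook targets beyond intervening genes, notably in chromatin organization and RNA metabolism, so links are worth trying. But this script would throw away every distal peak without one. I could get a second thin list, take it as confirmation of the first, and never order the assays that matter.

Links improve enrichment dependably only when unlinked peaks still go to their nearest gene. My next attempt will therefore keep peaks within 5 kb of a start site with that gene, use catalogued targets where available, and give all the rest to the closest start site. I'll switch off the padding too, as in practice it harms far more maps than it improves, and run Poly-Enrich on this genome-wide map with the enhancers at their original size.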